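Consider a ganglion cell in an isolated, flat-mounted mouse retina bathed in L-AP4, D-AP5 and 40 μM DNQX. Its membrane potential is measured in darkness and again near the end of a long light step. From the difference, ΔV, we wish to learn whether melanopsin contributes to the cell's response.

Cones release glutamate in darkness. If DNQX spares some GluK1 receptors on OFF bipolar cells, residual excitation depolarizes the ganglion cell. Light withdraws an amount L while melanopsin adds M, giving ΔV ≈ M − L. With M absent, the cell hyperpolarizes until offset, when it may burst. Adding the GluK1 antagonist ACET (1 μM) makes L nearly zero, so only then assume ΔV ≈ M.

Evidence is limited, laboratories differ, and population spiking may not reveal L. Estimate it yourself as ΔV with ACET minus ΔV without.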